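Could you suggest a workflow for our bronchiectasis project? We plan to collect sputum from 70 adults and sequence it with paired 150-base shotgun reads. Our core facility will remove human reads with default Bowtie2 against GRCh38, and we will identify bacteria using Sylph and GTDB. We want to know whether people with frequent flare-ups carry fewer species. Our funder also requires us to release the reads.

Your release files need stronger cleaning, because GRCh38 filtering can leave enough human sequence to reveal sex. Run Bowtie2 `--very-sensitive-local` against T2T-CHM13, supplying the mates unpaired and removing the whole pair if either aligns.

Before counting species in those files, find out what that step does to the count. In nasal samples cleaned as your facility intends, it removes about two-thirds of Sylph's detections while barely altering overall composition. The effect in sputum is unsettled, so start with this check.

1. Refilter eight of the facility's samples, drawn from both patient groups.
2. Profile both versions with identical Sylph settings, and compare species counts sample by sample. A small Bray-Curtis dissimilarity cannot substitute for this.
3. If counts fall, first try mapping the discarded reads to T2T-CHM13 and to the genomes of a few vanished species.
4. Prefer the facility's version for diversity only if those reads fit the bacteria better than human and are spread across their genomes.

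Then compare your patient groups under one filter, and give its settings and reference beside each count.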